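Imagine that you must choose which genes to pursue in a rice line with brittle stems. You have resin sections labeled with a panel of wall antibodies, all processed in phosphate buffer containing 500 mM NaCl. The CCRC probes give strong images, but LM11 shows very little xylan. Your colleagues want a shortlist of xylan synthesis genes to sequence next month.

That shortlist depends on a faint signal that your buffer may have caused. Half-molar salt is fine for mouse CCRC probes, yet it can unsettle the binding of rat LM and JIM probes. So first repeat LM11 on brittle and normal stems, washing and diluting the secondary in 100 mM NaCl. Carry adjacent sections through 500 mM, with the same exposure and with no-primary controls in both buffers. If the brittle stems now label normally, your reason for choosing xylan genes has gone. Question the tissue or the secondary only after testing salt.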